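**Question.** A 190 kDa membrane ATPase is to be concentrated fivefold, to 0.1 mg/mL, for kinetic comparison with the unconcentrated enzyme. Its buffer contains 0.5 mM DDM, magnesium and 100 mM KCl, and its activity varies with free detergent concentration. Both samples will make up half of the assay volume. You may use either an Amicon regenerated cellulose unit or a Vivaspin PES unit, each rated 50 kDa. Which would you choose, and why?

**Model answer.** The comparison requires a filtration to change one component while leaving a self-associating one alone. Matching size ratings do not guarantee matching behaviour towards such a component. The differences are known empirically, and membrane chemistry has not been proved to cause them.

Both units should keep the ATPase. Since DDM micelles weigh about 70 kDa, one might expect both to keep the detergent too, and pick either. In the cellulose unit, however, free DDM rises roughly threefold, to about 1.6 mM. Much of that difference would carry into the assay, where a detergent effect could be misread as an effect of protein concentration.

I would choose the Vivaspin. Comparing micelle mass with cutoff does not predict retention, and dilute DDM passes essentially freely through this 50 kDa PES device, remaining near 0.5 mM. The choice is specific: the 30 kDa PES version accumulates DDM, and a different starting concentration would need its own check.

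Before the kinetics, I would concentrate buffer alone fivefold and assay the feed, retentate and filtrate. The amounts should balance, with no enrichment above the membrane. I would also assay the enzyme concentrate, allowing for bound DDM, since protein or fouling may increase retention.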